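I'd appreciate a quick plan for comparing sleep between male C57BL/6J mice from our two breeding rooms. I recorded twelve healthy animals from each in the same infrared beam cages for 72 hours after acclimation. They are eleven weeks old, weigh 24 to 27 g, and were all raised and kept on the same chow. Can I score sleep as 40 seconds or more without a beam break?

Yes, go ahead. That rule becomes unreliable with diet-induced obesity, where it can hide extra sleep at cutoffs from 20 to 50 seconds, or after a diet switch, when sleep and movement can diverge. Those cases call for EEG/EMG, with beam counts reported only as activity.

Your mice are lean and their food has never changed, so expect about 90% agreement with EEG. Add up the qualifying intervals for each mouse, average by light phase across days, and compare rooms, describing the outcome as sleep estimated from inactivity.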